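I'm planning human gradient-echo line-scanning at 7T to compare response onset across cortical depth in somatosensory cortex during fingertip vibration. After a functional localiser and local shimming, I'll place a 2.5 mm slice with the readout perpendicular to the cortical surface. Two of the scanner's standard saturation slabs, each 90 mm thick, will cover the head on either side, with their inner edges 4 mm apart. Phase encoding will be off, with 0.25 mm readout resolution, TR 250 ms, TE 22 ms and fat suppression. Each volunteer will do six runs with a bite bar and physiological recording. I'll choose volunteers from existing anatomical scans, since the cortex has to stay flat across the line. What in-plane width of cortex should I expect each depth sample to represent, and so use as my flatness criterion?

With phase encoding off, each depth sample sums everything in the slice that still gives signal at that readout position, so your width depends on what the slabs actually leave unsaturated. The bite bar limits motion, fat suppression reduces scalp signal, and local shimming limits distortion along the readout. None of those makes the sides of the line sharp.

Making the slabs 90 mm thick lets you cover the head, but for a given pulse, a thicker slab means a weaker gradient and a proportionally softer edge. I don't know your scanner's pulse, but a transition of 10 to 20 percent of the thickness is a reasonable assumption. That is 9 to 18 mm, several times your gap. If each prescribed edge marks half saturation, both transitions reach across the centre and suppress the cortex you want, while tissue up to 4.5 to 9 mm beyond each edge still contributes. You would get a weakened hump roughly 13 to 22 mm across at its base. Narrowing the gap would mostly cost you more signal.

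That matters for your onsets. A five degree tilt mixes depths over 0.35 mm across a 4 mm line, but over 1.3 mm across a 15 mm one, and somatosensory cortex is only about 2 mm thick. A volunteer whose cortex bends just outside the gap would pass your screening, yet early and late depths would blend and their onsets look more alike than they are. The small fingertip patch might confine the responding tissue, but you can't assume it stops at 4 mm, and averaging six runs won't undo the blur.

So expect a width of one to two centimetres, and provisionally screen for flatness over 20 mm, which may leave few candidates. I'm confident that 4 mm is too optimistic, but much less sure of the exact figure. Before selecting anyone, image the line in one pilot volunteer with identical saturation and timing and phase encoding on, and use that measured width, shoulders included, as your final criterion.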